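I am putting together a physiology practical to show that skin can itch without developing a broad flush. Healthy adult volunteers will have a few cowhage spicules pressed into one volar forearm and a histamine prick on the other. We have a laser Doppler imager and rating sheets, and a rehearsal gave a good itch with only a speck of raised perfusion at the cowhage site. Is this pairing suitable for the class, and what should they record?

Yes, keep this pairing. Cowhage becomes a poor choice for such a demonstration when it is injected as an extract. It then produces a broad flare, apparently by reaching deeper mechano-insensitive C-fibres, and you would need β-alanine or dilute BAM8-22 instead. You are applying spicules, which act superficially and normally cause itch with very little flare. The speck in your rehearsal is the expected response.

Have the class scan each site at baseline, then at 1.5 and 3.5 minutes, leaving at least 10 minutes between stimuli. Volunteers should rate itch and pain separately from 0 to 10, every 10 seconds for 6 minutes. An inactivated-spicule site will show what insertion alone does.

For each scan, students multiply the count of pixels above baseline noise by the area of one pixel, then report the larger result. Expect around 1 cm² for cowhage and much more for histamine. Responses vary between people, so look again at any cowhage site that spreads or whose itch never reaches 1.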